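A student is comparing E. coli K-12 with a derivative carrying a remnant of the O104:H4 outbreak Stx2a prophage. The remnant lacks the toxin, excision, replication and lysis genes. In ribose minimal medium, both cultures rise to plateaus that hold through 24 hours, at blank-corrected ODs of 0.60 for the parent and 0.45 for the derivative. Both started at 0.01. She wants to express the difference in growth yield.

Compare the OD gains directly. Measured biomass equals inoculum plus growth minus lysis, so OD gain represents yield when lysis is negligible.

With the intact outbreak prophage, unlike some other Stx2a phages, apparent spontaneous induction can leave only 10-30% of parental OD in LB. Such strains need full curves and phage-to-chromosome ratios before any metabolic interpretation. This remnant, however, can neither replicate nor lyse its host, and the plateaus hold.

Setting lysis to zero gives relative yield = (0.45 − 0.01)/(0.60 − 0.01), or about 75%. She can report an ordinary yield deficit of 25%.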